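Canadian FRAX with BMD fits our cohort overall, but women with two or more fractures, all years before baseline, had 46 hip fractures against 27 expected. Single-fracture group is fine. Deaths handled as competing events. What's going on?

Most likely you are seeing a real limitation of FRAX. It records previous fracture as yes or no, so a woman with three fractures gets the same increment as a woman with one, although risk rises with the number, even years later. Your ratio is 1.70 (95% CI about 1.25 to 2.27), about what I'd expect in this group.

When there are two or more low-trauma fractures, all over two years old, multiply the hip probability from Canadian FRAX with BMD by 1.7 and the major fracture probability by 1.3. Don't count skull, neck, hand, ankle or foot fractures. That takes your expected 27 to about 46.

I'd check the explanations in this order:

1. Fracture number carries risk beyond BMD. Fit a Fine-Gray model with the complementary log-log of FRAX hip probability and fracture count (0, 1, 2 or more). This tests the difference between groups directly, which matters if you found this subgroup after looking at several.
2. These women may fall more or be frailer, neither of which FRAX captures directly. Add falls history if you have it, or a proxy such as home care use. With 46 events in the group, keep to a few covariates.
3. Some events may be readmissions or revisions for an old hip fracture. Review the 46 records, requiring a new fracture and counting each woman once.
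4. Site is less likely, since a lone old hip or vertebral fracture needs no hip correction. Add it to the model and see whether the count effect shrinks.

A quick check is to rerun the ratio without women who had a previous hip fracture, and then without those who had a vertebral fracture. If it stays near 1.7, miscounted old hips and fracture site are unlikely explanations, leaving number and falls.

If the excess holds, report calibration by fracture count, adjusted and unadjusted, and leave the overall model alone. The 1.7 is approximate, not yet independently validated, and may be too high for exactly two fractures, so check two versus three or more if numbers allow. The Kanis adjustments for number of prior fractures would make a good sensitivity analysis, but are probably too small to close your gap. Clinically, Canadian guidance already recommends treatment after two or more fragility fractures, whatever the score.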